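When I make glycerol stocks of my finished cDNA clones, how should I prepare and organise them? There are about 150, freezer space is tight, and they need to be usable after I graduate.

Use 2 ml screw-cap cryovials, which will fit into two 81-place boxes. Grow each sequence-verified clone overnight from a single colony with antibiotic, mix 500 µl with 500 µl of sterile 50% glycerol, and store at −80 °C. Two 96-well plates are smaller, but cross-contaminate more easily, so they are better as a backup in another freezer.

Number the lids and add printed cryolabels. Keep a spreadsheet on the lab drive giving position, insert, vector, strain, antibiotic, date and sequence file, and hand it over to a named person.

Also keep miniprep DNA at −20 °C, so any dead stock can be replaced by transformation. Streak a few stocks to check recovery before you leave, and tell users to scrape the frozen surface without thawing it.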